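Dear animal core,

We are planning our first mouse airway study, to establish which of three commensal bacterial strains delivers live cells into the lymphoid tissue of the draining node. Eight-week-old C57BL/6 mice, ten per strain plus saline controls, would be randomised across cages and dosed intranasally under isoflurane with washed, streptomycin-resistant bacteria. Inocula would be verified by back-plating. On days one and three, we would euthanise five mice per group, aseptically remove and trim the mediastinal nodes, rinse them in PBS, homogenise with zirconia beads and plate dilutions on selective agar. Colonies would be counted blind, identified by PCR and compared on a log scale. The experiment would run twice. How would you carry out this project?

A colony on these plates would tell me that a live bacterium was somewhere in the excised node, so I need to ask how closely that matches the aim. Resident flora seem an unlikely source of confusion, given streptomycin selection, PCR identification and saline controls. Carryover from the airway is possible, but aseptic removal, trimming and rinsing should limit it. Bead homogenisation is generally tolerated by bacteria under ordinary tissue settings, and intranasal dosing under isoflurane can reach the lungs, making the mediastinal nodes a sensible target.

The harder problem is the anatomy inside the node. Afferent lymph empties into the subcapsular sinus and passes through further sinuses before leaving. Bacteria can travel in that fluid, lodge there or be caught by the lining macrophages without ever entering the follicles or T cell zone. Rinsing the outside does not flush these spaces, and homogenisation mixes them with the lymphoid tissue proper. A strain that accumulates in sinuses could therefore give the highest count, while one carried into the paracortex in smaller numbers by dendritic cells ranks last. Sampling on two days does not resolve this, because persistence says little about location.

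Could a gentamicin treatment of dissociated cells settle it? I doubt it, because bacteria inside sinus macrophages would be protected too. I need spatial information from intact nodes, and mouse mediastinal nodes are too small to divide reliably between methods.

I would keep the plating and make one addition: a parallel set of mice whose nodes are sectioned and stained for each strain by ribosomal RNA hybridisation, with LYVE-1 and CD169 outlining the sinuses. I would favour the strain that both yields colonies and shows intact bacteria beyond those boundaries, accepting that this supports, rather than proves, viability at that location. I am fairly confident that counts alone risk selecting a strain that merely reaches the node.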